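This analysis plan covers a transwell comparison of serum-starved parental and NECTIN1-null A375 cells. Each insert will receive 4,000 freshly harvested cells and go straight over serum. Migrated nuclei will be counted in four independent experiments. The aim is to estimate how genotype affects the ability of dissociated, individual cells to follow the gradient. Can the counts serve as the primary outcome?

Use the counts as planned, keeping the low density and immediate start. Those conditions can conceal a NECTIN1 effect when the aim is to test restraint by cell–cell adhesion, which calls for crowded A375 cells that have settled on the membrane. Our aim concerns dissociated individuals, and this design measures their behaviour directly.

We will calculate the difference between genotypes within each experiment, then its mean and confidence interval across experiments. A reproducible difference will be reported as an effect on single-cell migration toward serum under these conditions.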